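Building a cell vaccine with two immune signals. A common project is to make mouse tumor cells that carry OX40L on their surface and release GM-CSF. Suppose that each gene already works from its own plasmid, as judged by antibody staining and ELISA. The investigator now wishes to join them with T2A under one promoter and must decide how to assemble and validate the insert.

Normal secretion from a 2A construct does not show that its membrane partner has reached the surface. A type II protein, the class to which OX40L belongs, can lose nearly all display when it follows a secreted protein. Placing it last to preserve its C-terminus is therefore a poor default.

Begin with the Kozak sequence and complete OX40L, including its signal anchor but with no stop codon or added signal peptide. Continue with T2A, tolerating the remnant, and end with GM-CSF, which keeps its signal peptide and stop codon.

This preference derives from 4-1BBL with IL-12 and remains a hypothesis for other pairs. Make the opposite order too, and compare both with separate plasmids at the same total DNA mass. After about two days, measure OX40L on intact cells by flow cytometry and GM-CSF in the medium by ELISA. Discard any arrangement lacking either protein.

Finally, assess function in an immune-cell co-culture. Weak activity calls for an immunoblot for uncleaved product, but does not alone disqualify a well-expressed construct.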